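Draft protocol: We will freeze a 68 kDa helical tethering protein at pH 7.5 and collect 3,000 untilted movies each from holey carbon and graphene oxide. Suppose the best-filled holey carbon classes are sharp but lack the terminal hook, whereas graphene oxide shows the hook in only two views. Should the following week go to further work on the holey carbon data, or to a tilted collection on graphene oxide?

Comments: The case against the holey carbon data would rest entirely on their biggest classes. When a sorting method has few bins, the common type claims most of them, and unusual types are crowded into mixed bins that resemble junk.

Sharp, hookless averages would therefore be compatible with many intact molecules among the leftovers. Going straight to tilting could mean paying in signal for views already recorded. Whether this protein has such views must be checked, so I would take the first option:

1. Match similar views across preparations to recognise the hook.
2. Reinstate all holey carbon particles, then subtract the well-populated hookless classes.
3. Increase the class number and iterate 2D classification until complete views cease to emerge. Thin evidence suggests that 3D classification makes this distinction less reliably.
4. Retain classes showing helices and hook, even tiny ones. If they complement graphene oxide, pool the intact particles, remove duplicates and refine.
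5. If those views are too few, collect more untilted on holey gold, in the thinnest ice that holds particles.
6. If no new views exist, test 30–35° tilts, and scale up only if the map benefits.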